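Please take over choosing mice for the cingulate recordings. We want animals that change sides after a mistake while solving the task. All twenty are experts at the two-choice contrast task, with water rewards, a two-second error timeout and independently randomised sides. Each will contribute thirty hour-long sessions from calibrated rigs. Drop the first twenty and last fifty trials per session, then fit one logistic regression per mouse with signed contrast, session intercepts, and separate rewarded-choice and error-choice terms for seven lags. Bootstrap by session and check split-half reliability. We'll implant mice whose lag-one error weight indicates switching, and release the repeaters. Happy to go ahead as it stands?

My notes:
Releasing a mouse is the step I cannot undo, so I need to know what a positive error weight would mean. Stimulus sequences should not manufacture one, because sides are independent and signed contrast is in the model. Session intercepts can pull lagged weights slightly towards switching, but with hundreds of trials per session that should only trouble borderline animals. Thirty sessions should also supply enough errors, even from experts.

But where do those errors come from? An attentive expert errs mostly on faint stimuli. The same mouse may also spend stretches of mid-session ignoring the screen and favouring one side, getting about half its trials wrong and repeating after nearly every mistake. If it spends a fifth of its time like that and otherwise makes ten percent errors, those stretches supply over half of all its errors. A mouse that switches while working could therefore come out as a repeater.

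I doubt the planned safeguards catch this. Trimming removes warm-up and satiety, leaving the middle untouched. An intercept absorbs a whole session's bias but cannot follow one that comes and goes. Seven lags will soak up some slow drift, yet they cannot give the lag-one weight different values in different states. Bootstrapping and split halves would happily confirm the mixture, since a mouse's tendency to disengage can be perfectly stable. I could end up sorting partly on attentiveness, when we want what happens during solving.

I won't run the selection as it stands. On the same data, I'll fit a hidden-state version of the regression, allowing contrast sensitivity, bias and history weights to differ between states, and choose on the lag-one error weight in the stimulus-driven state. I'll first check that it recovers known weights from simulated switchers with biased stretches, and nobody gets released until the real fits are in. I'm fairly confident the pooled weight leans towards repetition, though much less sure how many of these twenty will change category.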